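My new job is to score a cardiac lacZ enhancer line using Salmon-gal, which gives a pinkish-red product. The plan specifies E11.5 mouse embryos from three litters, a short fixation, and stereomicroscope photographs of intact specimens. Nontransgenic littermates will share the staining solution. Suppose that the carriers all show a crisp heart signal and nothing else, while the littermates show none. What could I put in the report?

Endogenous galactosidase comes to mind first, but negative littermates from the same solution would dispose of that.

I am less comfortable about looking for a dye against a similar natural colour, next to something brightly stained. With little contrast, an observer can miss one region altogether or draw a single outline around two. I would be looking for red product in a blood-red liver pressed beneath a red heart. My error would run towards making the enhancer seem more specific than it is.

X-gal whole mounts can miss liver activity at this age even when they look decisive, probably because of that colour and placement. I suspect that Salmon-gal is no better, but I need sections to know.

So I could report heart staining, with liver "not detected in whole mount". Before writing "inactive", I will section carriers and a littermate through both organs. Xylene can dissolve X-gal's product, and I can't assume that this one tolerates even ethanol, so I will try frozen sections and check that the heart keeps its colour. Then I will look, without counterstain, for product inside liver cells on at least two sections, and repeat any new finding in independent embryos.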